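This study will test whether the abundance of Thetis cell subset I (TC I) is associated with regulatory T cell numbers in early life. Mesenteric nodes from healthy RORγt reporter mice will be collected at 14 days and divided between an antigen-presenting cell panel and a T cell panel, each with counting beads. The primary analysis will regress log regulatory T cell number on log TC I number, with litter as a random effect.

Conventional gating would derive the predictor from RORγt+ events, omitting close to half of TC I because their expression is so weak. Any association could then reflect reporter brightness instead of abundance.

We will therefore define TC I as live, single, CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, irrespective of RORγt. The model will use totals calculated as events × (beads added ÷ beads acquired) ÷ fraction stained. Both reporter fractions will be tabulated per mouse. Because the expected shortfall rests on one reporter, we will check our reporter-negative cells for AIRE.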